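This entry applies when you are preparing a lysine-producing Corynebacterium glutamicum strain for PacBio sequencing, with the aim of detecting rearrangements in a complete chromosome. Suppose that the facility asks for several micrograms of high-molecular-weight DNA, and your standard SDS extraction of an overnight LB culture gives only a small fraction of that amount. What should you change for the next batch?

Most people would first extend the incubation, then reach for beads. Extra time does not always make detergent lysis work on this organism, and beads can gain yield at the expense of length.

**Action:** Try Zymolyase with three detergents and DTT. Do not dismiss it because the cells lack yeast glucan. With isolate BRC-JBEI 1.1.2, the complete formulation delivers DNA suitable for a one-scaffold PacBio genome. For a production strain, test one culture first.

**Buffer:** Combine Triton X-100 and Tween-80 at 2% (v/v) apiece, SDS at 2% (w/v), DTT at 5 mM, EDTA at 2 mM, NaCl at 250 mM and RNase A at 1 mg/ml.

**Procedure:** Use 2 ml of buffer and 30 units of Zymolyase 100T per pellet from 25 ml of saturated culture. Start at 50°C for 30 minutes and finish at 37°C for 3 hours, mixing periodically. Follow with phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

**Decision:** Check the amount with a fluorometer and the length on a low-percentage gel. When both meet the submission limits, prepare the batch this way.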